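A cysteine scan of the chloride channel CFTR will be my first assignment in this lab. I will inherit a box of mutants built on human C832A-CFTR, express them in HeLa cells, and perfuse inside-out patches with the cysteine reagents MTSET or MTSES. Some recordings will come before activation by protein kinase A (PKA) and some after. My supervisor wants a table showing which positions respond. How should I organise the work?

The parent construct goes on the rig first. In excised HeLa patches, plain C832A-CFTR gives two- to threefold more current with MTSET, with or without PKA, and 50 µM MTSES suppresses it heavily and for good. Comparing each mutant only with its own baseline could therefore fill my table with false positives. Other labs' experience is mixed, which is why I need numbers from our setup.

I will put 50 µM MTSET or vehicle on the cytoplasmic face of a few parent patches, some before PKA and some after, and then wash. ATP stays at 1 mM throughout, and I will subtract leak so that the small unphosphorylated currents mean something. MTSES gets separate patches at 50 µM.

A reagent that matches vehicle is fine to use. A moderate response becomes the reference for every mutant. If MTSES removes most of the current, I will use MTSET wherever the charge need not be negative, and change background elsewhere.

The parent will occupy the table's first row, and I will mark only mutants that clearly differ from it under identical treatment.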